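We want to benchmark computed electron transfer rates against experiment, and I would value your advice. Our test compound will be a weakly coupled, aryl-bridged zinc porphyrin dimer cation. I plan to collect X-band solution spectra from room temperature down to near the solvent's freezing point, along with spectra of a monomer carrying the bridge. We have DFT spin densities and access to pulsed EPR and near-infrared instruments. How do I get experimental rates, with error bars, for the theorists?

Build the protons into your exchange model. Nitrogen-only simulations can fit poorly, even though halved nitrogen couplings and monomer widths match the room-temperature spectrum. The shortfall could come from ignoring how hopping modulates unresolved proton couplings. It could also come from omitting their static Gaussian broadening, which would additionally explain a bad monomer fit.

1. Compare the monomer and dimer near-infrared bands to confirm that the charge is localized, as a hopping model requires.

2. Record frozen-solution ¹H ENDOR of both cations, for example Q-band Mims at 80 K. Individual couplings will overlap, so you must simulate the spectra.

3. Start from DFT, but correct its excess spin on the linker. Preserve the pattern within each fragment, calculate tensors with a distributed point-dipole model, and adjust the fraction of spin on the porphyrin to fit the ENDOR spectra.

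4. Put the five largest isotropic proton couplings and four nitrogens on each site of a two-site exchange model. This is the essential change to the usual simulation.

5. Set the residual width. One workable route is to fit the monomer at every temperature with the same model and an exchange rate of 10⁻¹⁰ MHz. Hold that width fixed and fit only the dimer's rate.

6. Measure a delocalized dimer of similar size as a tumbling control, and reject temperatures where it broadens. For biphenyl-linked dimers, the model works from about 225 to 298 K and fits poorly near 200 K, where anisotropic broadening appears.

7. Move each rate up and down until the root-mean-square deviation rises by 5%. Those values are your bounds, and they leave out errors in the couplings.

A closer spectral match does not by itself make the rates more accurate. Send the theorists the retained rates together with the couplings and bounds, and do not reject a calculation solely because it falls just outside them.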